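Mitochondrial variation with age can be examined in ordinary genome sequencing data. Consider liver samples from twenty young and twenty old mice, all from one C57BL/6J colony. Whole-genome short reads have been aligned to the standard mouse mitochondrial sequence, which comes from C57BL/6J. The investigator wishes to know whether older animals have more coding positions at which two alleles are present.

Mixed positions arise when aligned reads disagree, through true heteroplasmy, errors, contamination or nuclear copies of mitochondrial DNA. Their number can be inflated when an animal belongs to a maternal lineage deeply diverged from the reference, which calls for remapping to its own lineage. Here both age groups share the reference's lineage, so the existing alignments are appropriate.

Proceed normally. Remove duplicates, require mapping quality above 30 and base quality of at least 20, and count well-covered coding sites with a minor allele fraction of at least 0.15. Compare ages with a rank-sum test.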